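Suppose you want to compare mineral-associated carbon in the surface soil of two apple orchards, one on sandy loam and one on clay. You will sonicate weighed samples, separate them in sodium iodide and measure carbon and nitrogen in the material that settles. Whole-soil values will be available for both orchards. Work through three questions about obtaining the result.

1. What is usually done, and what goes wrong? The settled fraction is washed three times, losing about a tenth of total soil organic carbon. Losses range from almost nothing to a fifth, distorting comparisons.

2. Would skipping washes fix nitrogen too? No. Even nitrogen-free iodide leaves recovery incomplete, so check it separately.

3. How should you measure carbon? Assay the reagent and confirm the analyser tolerates salt. Drain, dry, weigh and homogenise the fraction unwashed. Report concentration × fraction mass ÷ starting dry soil mass, including salt in both measurements so that dilution cancels.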